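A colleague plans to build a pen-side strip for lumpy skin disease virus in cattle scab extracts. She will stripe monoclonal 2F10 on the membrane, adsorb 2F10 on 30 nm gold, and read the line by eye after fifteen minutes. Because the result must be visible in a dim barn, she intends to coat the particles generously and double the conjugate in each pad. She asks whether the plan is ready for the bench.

Hold off on the extra gold. With 2F10 both capturing and detecting this virus, the line weakens as conjugate rises from optical density (OD) 0.5 to 2, and heavier coating weakens it too. Labs get differing results with single-antibody strips, so she should check hers. Cross 0.5, 1, 1.5 and 2 times the minimum salt-stabilizing antibody loading with OD 0.5–8 at fixed volume, running blanks and weak positives. She should also titrate a version capturing with 2C6, which binds another epitope, and adopt it if its blanks are clean.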